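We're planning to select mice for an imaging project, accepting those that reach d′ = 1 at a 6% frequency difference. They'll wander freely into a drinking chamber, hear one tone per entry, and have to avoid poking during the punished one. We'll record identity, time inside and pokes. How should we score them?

Your pass mark rests on one figure summarising several behaviours, and whatever doesn't respond will mask whatever does. Plant breeders can underrate a resistance gene this way, when persistent leaf curling dominates a severity score despite much less yellowing.

Here the unresponsive part is the flying visit, which probably isn't a drinking attempt. Treated as withholding, it adds false alarms and lowers d′, so you could reject capable mice for being restless.

Before scoring anyone, plot safe-visit durations. If brief, pokeless visits form their own peak, place a cutoff just beyond it and exclude everything shorter, identically for both tones. Retain longer visits without pokes. Because some hasty exits really are avoidance, report each mouse's d′ both ways, and flag those whose selection depends on the exclusion.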